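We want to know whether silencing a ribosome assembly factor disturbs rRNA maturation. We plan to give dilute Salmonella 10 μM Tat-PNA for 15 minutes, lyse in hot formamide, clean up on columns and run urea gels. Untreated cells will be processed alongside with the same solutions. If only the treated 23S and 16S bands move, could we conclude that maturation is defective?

RNase in your solutions would be the usual suspect, but it would attack the untreated RNA too. My concern is that your samples already differ when they enter the extraction. A treatment can change how material behaves during preparation, and that difference then passes for something that happened in the living cell.

With Tat-PNA under your conditions, hot formamide yields 23S and 16S bands of markedly altered apparent size, despite column cleanup. The cause is unknown, and a scrambled sequence does it too, so you could report a maturation defect that doesn't exist.

Validate the extraction on cells given each intact conjugate, targeting and scrambled, since free Tat won't reveal the problem. Split each culture between formamide and mild lysis (0.5 mg/mL lysozyme in TE, pH 8.0, five minutes at room temperature), then use identical columns. Lysozyme avoids this artifact. If the shift appears with the scrambled conjugate and vanishes with lysozyme, attribute it to extraction.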